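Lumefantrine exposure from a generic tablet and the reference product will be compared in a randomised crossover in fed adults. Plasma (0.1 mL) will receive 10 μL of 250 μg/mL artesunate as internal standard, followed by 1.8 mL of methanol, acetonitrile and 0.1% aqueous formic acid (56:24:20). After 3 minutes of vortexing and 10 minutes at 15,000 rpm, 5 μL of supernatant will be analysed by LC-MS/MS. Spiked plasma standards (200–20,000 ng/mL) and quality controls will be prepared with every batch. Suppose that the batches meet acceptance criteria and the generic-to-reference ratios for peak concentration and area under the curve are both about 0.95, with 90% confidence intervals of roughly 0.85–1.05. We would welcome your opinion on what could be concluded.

The detector responds to ions with lumefantrine's mass transition and retention time, so it reports the drug that reaches the supernatant. Because lumefantrine is highly protein bound, some could be lost with the pellet, and artesunate would not track that loss. However, eighteen volumes of acidified, largely organic solvent should denature the proteins and dissolve this lipophilic base well. Any consistent loss also affects the plasma standards, and erratic loss would tend to fail the quality controls and widen the intervals.

Could something else supply the signal and make unequal tablets look alike? The desbutyl metabolite has a different mass and is scarce, while a plasma background large enough to compress the ratio would be obvious in blanks and predose samples. If the generic really delivered 25% less drug, the ratio would read near 0.75. Concealing that would require recovery about a quarter higher specifically after the generic, in the same people eating the same meal, which is implausible.

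Both 90% confidence intervals lie within 0.80–1.25, so the results support average bioequivalence in peak and total lumefantrine exposure under fed conditions. The 0.95 estimate does not establish a real shortfall, and fasting performance or any co-formulated drug would need its own data.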